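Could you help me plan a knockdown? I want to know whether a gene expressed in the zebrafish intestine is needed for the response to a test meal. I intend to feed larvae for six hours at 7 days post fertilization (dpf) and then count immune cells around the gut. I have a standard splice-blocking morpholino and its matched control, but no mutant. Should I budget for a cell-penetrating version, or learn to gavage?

Start with the oligo you own, and put it in the water. Morpholino injected into the egg is wearing off after about 5 dpf, and poor membrane permeability makes a conjugate or gavage seem necessary. Yet in 6 dpf zebrafish, plain immersion delivers enough to the gut to knock genes down partially and change a phenotype.

1. At 6 dpf, place larvae in 20 µM targeting morpholino. Place siblings in the same concentration of the matched control.
2. Leave both groups for 24 hours. If your protein is stable, allow longer, because what is already there has to decay.
3. Give the six-hour meal with the oligos still in the water.
4. Compare cell counts between the groups, looking first at the mid-intestine, where uptake is visible.

A response that weakens with the targeting oligo but persists in the control supports a role for your gene. An unchanged response does not show that the gene is dispensable, since some protein will remain. Hold off on the purchase and set up the two dishes.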